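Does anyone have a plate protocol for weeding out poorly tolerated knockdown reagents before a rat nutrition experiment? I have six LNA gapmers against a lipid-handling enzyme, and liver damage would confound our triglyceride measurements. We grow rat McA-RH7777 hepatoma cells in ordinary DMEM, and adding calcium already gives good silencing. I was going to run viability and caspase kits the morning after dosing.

You need a different sugar and a longer exposure. With glucose available, hepatoma cells can cover their energy needs glycolytically and show little response to a gapmer that harms mitochondria. Galactose pushes them onto oxidative phosphorylation, where that harm is more likely to kill them.

1. Start with 43.55 mL of glucose-free DMEM, conventionally containing 4 mM glutamine and 1 mM pyruvate. The low-glucose kind will not do. Add 5 mL FBS (10%), 0.5 mL of 1 M galactose (10 mM) and 0.45 mL of 1 M CaCl₂ (9 mM added). Oligo or vehicle brings the total to 50 mL.
2. Set up companion plates that differ only in having glucose as the sugar.
3. Apply serial dilutions topping out near 2–3 µM. Include a liver-damaging oligo and a well-tolerated one, ideally characterized in rats.
4. Measure viability and caspase activity from day two to day five, and settle on the times that distinguish those controls best. The next morning is too soon, since toxicity takes about two days to appear and cell loss about three.
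5. Calculate (treated − blank) / (oligo-free − blank) within each medium, with calcium in all wells, because growth differs between sugars.
6. Discard runs in which undosed galactose cultures deteriorate or the controls overlap. Otherwise, derive cutoffs from the controls.
7. Set aside reagents that cause dose-dependent cell loss or caspase activation in galactose, whatever the glucose plate shows. A stronger galactose response suggests direct or indirect mitochondrial involvement. Propidium iodide can confirm death, and JC-1 can test for depolarization.

There is little gapmer evidence behind this method, so your controls must show that it works in this rat line. Keep liver enzyme measurements in the animal experiment too, as the plate can miss immune-mediated injury.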